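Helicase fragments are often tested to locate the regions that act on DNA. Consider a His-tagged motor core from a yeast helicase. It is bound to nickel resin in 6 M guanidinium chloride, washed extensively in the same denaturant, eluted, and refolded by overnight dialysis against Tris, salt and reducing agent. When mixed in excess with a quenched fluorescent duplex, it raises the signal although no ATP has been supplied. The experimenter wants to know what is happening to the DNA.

A core purified in its folded state can keep nucleotide through overnight dialysis and so appear ATP-independent. Such preparations need an A260/A280 comparison with full-length protein, further dialysis and another ATP test. This fragment, however, was washed while unfolded, which releases bound nucleotide, and none was supplied afterward.

Proceed directly to the usual explanations. Run the DNA on a denaturing gel, where shortened strands reveal a nuclease. If the strands are intact, confirm separation on a native gel and measure single-strand binding to assess passive melting.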